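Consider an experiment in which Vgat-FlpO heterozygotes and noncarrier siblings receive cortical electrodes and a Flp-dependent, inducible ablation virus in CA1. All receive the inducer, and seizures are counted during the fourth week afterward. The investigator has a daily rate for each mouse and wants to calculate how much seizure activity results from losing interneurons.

Let S be the operated noncarrier rate, G the extra rate associated with carrying FlpO, and A the ablation effect. Ablated carriers show S + G + A, so subtracting noncarriers leaves G + A. Because unablated carriers can seize, G could dominate this late difference. Its size is uncertain and needs local measurement.

Recording at least one pre-ablation week, after two weeks of recovery, measures S + G. Subtracting that baseline leaves A + D, where D is drift. Randomized, identically operated, unablated carriers supply D. Therefore, A equals the ablated carriers' mean change minus the control carriers' mean change.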